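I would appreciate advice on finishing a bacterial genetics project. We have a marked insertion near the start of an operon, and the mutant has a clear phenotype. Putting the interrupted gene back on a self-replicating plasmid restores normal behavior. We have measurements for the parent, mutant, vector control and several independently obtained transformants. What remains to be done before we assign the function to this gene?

You need to establish whether the plasmid restored one gene or several. Insertions can silence the genes behind them, and a crossover between the cloned gene and its chromosomal counterpart can place the plasmid promoter in front of those genes. Autonomous replication does not prevent this, and the marker survives it. All your transformants could be affected, while the vector control, having no shared sequence, would not be. The mechanism rests on limited, indirect evidence, so test it at your locus.

1. Repeat the phenotype assay with all four strain types, and sample those same cultures for downstream protein or RNA.
2. Examine the transformants for integration by junction PCR or Southern blot, and for loss of the insertion with chromosomal primers beyond the cloned segment.
3. Credit the supplied gene with rescue if the phenotype recovers while downstream expression stays off.

Should expression come back, the responsible gene remains unidentified. In that case, build an unmarked in-frame deletion, complement it from a distant site with minimal homology, and confirm downstream expression again.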